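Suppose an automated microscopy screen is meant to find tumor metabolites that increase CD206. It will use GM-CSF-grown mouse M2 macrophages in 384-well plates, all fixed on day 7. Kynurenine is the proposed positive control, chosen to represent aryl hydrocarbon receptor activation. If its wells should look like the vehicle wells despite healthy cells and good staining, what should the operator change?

Cause. Day 7 is too early for kynurenine. These cells must metabolize it through kynurenine 3-monooxygenase (KMO) and kynureninase, and CD206 rises by days 9–10. Either quinolinate or the earlier product 3-hydroxyanthranilate might transmit the effect. Replacing the stock or lengthening the camera exposure does not address the delay.

Check. Seed duplicate plates with vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without the KMO inhibitor UPF648. Fix one on day 7 and the other on day 10, saving the medium first. Expect quinolinate to work on the first plate and kynurenine to give a weaker response on the second. Confirm T-cell suppression in unfixed companion wells, using five CD8 T cells per macrophage.

Interpretation. Verify that UPF648 lowers quinolinate in kynurenine-treated medium without reducing viability. If kynurenine's signal falls while quinolinate's persists, the response depends on conversion and cannot serve as a control for direct receptor activation.

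Fix. Use quinolinate as the day 7 positive control, and add a day 10 plate before scoring kynurenine as negative.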